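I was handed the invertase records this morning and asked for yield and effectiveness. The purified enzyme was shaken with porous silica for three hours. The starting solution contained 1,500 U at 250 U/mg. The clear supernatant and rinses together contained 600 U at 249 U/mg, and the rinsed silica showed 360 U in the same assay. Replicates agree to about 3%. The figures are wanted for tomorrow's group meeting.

The specific activity is the same before and after loading, since 250 and 249 U/mg differ by far less than the replicate error. That settles how I can treat the missing units.

Subtracting activities goes wrong when agitation with a carrier inactivates enzyme that remains dissolved. The lost units get credited to the solid, so yield comes out too high and effectiveness too low. Had that happened here, inactive protein would be sitting in the supernatant and pulling its U/mg down. It is not, and the clear liquid gives me no reason to suspect precipitate. Activity and protein left the solution in the same proportion, so I can use the ordinary calculation.

The activity removed is 1,500 − 600 = 900 U. Yield is that amount over the activity offered, so 900/1,500 gives 60%. Effectiveness is the activity on the silica over the activity removed, so 360/900 gives 40%.

I will present those two figures with the specific activities beside them. There is no need for another loading run.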